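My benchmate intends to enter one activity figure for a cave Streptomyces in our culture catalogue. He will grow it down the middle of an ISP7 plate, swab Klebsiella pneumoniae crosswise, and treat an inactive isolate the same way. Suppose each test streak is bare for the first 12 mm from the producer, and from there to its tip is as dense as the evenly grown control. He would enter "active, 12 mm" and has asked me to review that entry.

The entry would be correct. A gap measurement misleads when there is inhibition somewhere the ruler never goes. That happens with some cave Streptomyces on ISP7, where K. pneumoniae grows near the producer but is weakened or absent farther along. On such a plate the gap can be zero although the isolate is active.

The streaks described here have nothing of that kind. Their bare stretch begins at the producer, and everything beyond it matches the control right to the tip. There is no growth beside the producer to disguise its activity, and no affected stretch farther out to be left off the record. This is a single inhibition zone starting at the producer, which is exactly what ordinary gap measurement describes well. Its beginning is at zero and its end is at 12 mm, so one number captures it.

He should measure from the producer's edge to the start of growth, as he intends, and enter "active, 12 mm" in the catalogue.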